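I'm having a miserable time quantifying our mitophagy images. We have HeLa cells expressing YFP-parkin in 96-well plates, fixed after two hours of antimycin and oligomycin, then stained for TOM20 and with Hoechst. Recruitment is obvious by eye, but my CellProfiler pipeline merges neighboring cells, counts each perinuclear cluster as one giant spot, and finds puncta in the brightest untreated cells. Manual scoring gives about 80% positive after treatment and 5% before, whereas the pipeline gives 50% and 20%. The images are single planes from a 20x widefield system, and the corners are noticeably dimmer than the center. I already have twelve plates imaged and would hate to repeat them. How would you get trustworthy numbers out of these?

You shouldn't need to reimage. I'd score whole cells instead of counting spots, so perinuclear clusters count as positives.

- Correct shading per plate and channel with CorrectIlluminationCalculate (all images, heavily smoothed), then CorrectIlluminationApply.
- Segment Hoechst nuclei, then propagate outward on smoothed YFP to separate neighbors.
- Measure cytoplasmic YFP/TOM20 correlation and the background-subtracted YFP ratio inside versus outside a TOM20 mask. Both depend less on expression than spot detection does.
- Exclude saturated, barely expressing and border cells, using identical rules throughout.
- Choose whichever measure separates your controls better, fix the cutoff, and report percent positive per well.

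Validate against about 200 fresh cells scored blind across plates, including corners and bright cells. If agreement is below roughly 90%, try Cellpose for bad outlines or a CellProfiler Analyst classifier for wrong calls.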